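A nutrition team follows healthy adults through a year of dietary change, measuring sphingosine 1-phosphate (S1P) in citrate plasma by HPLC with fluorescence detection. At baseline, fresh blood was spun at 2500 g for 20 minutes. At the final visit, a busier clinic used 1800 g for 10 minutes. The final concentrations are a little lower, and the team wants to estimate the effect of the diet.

**1. Does the gentler final spin mean that the true decline must be even larger?**

No. That reasoning considers only platelets. Once most are removed, harder spinning need not lower S1P further, and 2000 g or more for 20 minutes can raise it slightly. Release from compressed erythrocytes is a possible, unproven explanation. The protocol change could therefore mimic a dietary effect, whichever detector is used.

**2. What must be known before predicting the direction of the bias?**

The team needs platelet counts from fresh plasma prepared each way at the clinic concerned. Ten minutes at 1000–2000 g clears most platelets in some laboratories but leaves many in others, for unknown reasons. Only confirmed removal justifies expecting the final protocol to read lower.

**3. How should the visits be compared?**

The rise is not seen consistently across laboratories, so test it locally. Divide each volunteer's fresh blood between the protocols and calculate exp(mean(ln(final protocol/baseline protocol))) with a confidence interval. Multiply baseline values by this factor, and carry its uncertainty into the estimated change.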